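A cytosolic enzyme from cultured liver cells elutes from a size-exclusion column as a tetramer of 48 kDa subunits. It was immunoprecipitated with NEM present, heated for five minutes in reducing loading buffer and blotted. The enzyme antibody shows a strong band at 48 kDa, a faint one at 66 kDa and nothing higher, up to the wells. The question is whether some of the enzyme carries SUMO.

A blot signal requires both an epitope and access to it. When an oligomer survives SDS, its remaining structure can deny that access, and prolonged incubation in 2× SDS loading buffer is needed to release monomers. This enzyme already runs at its subunit mass, so routine preparation has dissociated the tetramer. It follows that ordinary probing is appropriate. Blot the same preparation for SUMO alongside a positive control. One SUMO adds roughly 15–20 kDa, so look at 66 kDa, and confirm any signal by its loss after SUMO protease treatment.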